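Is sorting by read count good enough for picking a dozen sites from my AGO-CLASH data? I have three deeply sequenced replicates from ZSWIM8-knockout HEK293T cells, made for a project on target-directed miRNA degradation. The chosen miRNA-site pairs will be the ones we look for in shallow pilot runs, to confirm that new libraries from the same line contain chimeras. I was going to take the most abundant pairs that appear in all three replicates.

Yes, sort by count. Abundance misleads when you ask which mammalian sites cause a miRNA to be degraded. Ordinary targets can yield many chimeras through high expression, good binding or efficient ligation, so that question calls for pairing and conservation filters, followed by ranking on the binding energy of the miRNA's 3′ region.

Your panel is meant to show that a new library contains chimeras. You need pairs that are easy to recover, and read count measures that directly. Whether they trigger decay makes no difference, and selecting for strong 3′ pairing could leave you with pairs too rare to see in a pilot.

You can go ahead as follows.

1. Collapse PCR duplicates, using unique molecular identifiers if you have them, and remove ambiguous alignments and obvious background such as ribosomal RNA fragments.
2. Express each pair's count as a fraction of the total reads in its replicate.
3. Keep pairs present in all three replicates, and sort by their mean fraction.
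4. Take the top dozen, spreading them over several miRNAs and transcripts so that one expression change cannot spoil the panel.
5. Multiply each fraction by the planned pilot depth to estimate its count. If you expect only a read or two per pair, sequence more deeply or judge the panel by its sum.
6. Process each pilot the same way, and compare both the panel counts and the overall chimera fraction with your existing libraries at matched depth.

Chimera recovery is inconsistent between labs and protocols, so check the panel yourself. Randomly subsample each existing library to pilot depth several times and confirm that the chosen pairs keep appearing. Rebuild the panel if you change the cell line or the ligation conditions.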